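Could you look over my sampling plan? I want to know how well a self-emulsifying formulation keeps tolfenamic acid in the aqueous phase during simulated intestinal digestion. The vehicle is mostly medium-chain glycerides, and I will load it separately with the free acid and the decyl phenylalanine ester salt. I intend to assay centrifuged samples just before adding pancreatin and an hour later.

Add a sample at about 5 minutes. In a lipid-rich, medium-chain vehicle, both forms disperse well but move into dense oil and some precipitate within minutes of enzyme addition. With the salt, most drug is aqueous again by an hour, so your two readings could both be high and conceal the fall.

Inhibit lipase immediately, spin every sample identically, and compare dilution-corrected aqueous concentrations across replicates. An early value clearly below both ends reveals a trough. Five minutes is a first try, so adjust it to your time course, and keep all three samples.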